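How much does it prove when a measurement agrees with itself? When people are told to identify either a figure's overall shape or its small parts, their bias scores match well across halves of a session. A week later the match is poor, probably because a temporary state influenced both halves. Internal checks, in any field, are blind to the conditions that they leave unchanged.

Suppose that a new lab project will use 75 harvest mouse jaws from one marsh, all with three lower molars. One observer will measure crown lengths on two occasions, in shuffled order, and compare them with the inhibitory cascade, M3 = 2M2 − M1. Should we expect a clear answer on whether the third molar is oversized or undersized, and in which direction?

This design varies the occasion but never the meaning of size, so its precision will exclude any uncertainty from that source. Length is to these jaws what the single session is to the perception score. Expect close repeats and perhaps a narrow interval, which could tempt us to describe the whole tooth from one dimension. Returning another day helps the psychologist, but here it is the measure that must change.

The direction cannot be forecast. Widths and lengths can change differently along a row, so the same third molars can lie above prediction by length and below it by area. The evidence covers one species and favours neither measure. Use both, as follows.

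1. Record maximum length and width on both occasions, and multiply them to estimate area.
2. Calculate D = (M3 − 2M2 + M1)/M1 for length and for area on identical specimens.
3. Bootstrap a 95% interval for each mean.
4. Report each direction with its measure, using plain "oversized" or "undersized" only when both intervals are on the same side of zero.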